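When making gelatin–DNA nanoparticles, it is tempting to dissolve the gelatin hot and add plasmid straight away, assuming that fully melted chains complex best. That assumption is unsafe. With type A gelatin and plasmid in water at a 100:1 mass ratio, mixing at 55 °C gives particles over twice as large, and much less uniform, than mixing at 37 °C or room temperature.

For a workable recipe, dissolve gelatin at 3 mg/mL in purified water at 55 °C, then cool it to 37 °C. Add an equal volume of 100 µg/mL plasmid in water at 37 °C, giving 30:1 at about pH 6.2, and vortex at maximum speed for 1 minute. Expect diameters a little under 200 nm. Stay slightly to either side of charge neutrality: 30:1 and 70:1 give small, uniform particles, while the nearly neutral 50:1 aggregates.

Heat is useful after assembly. To stabilize the particles without a chemical crosslinker, run four cycles of 30 minutes at 55 °C and 5 minutes at 0 °C, cooling rapidly each time. Once coated with protamine, cycled 30:1 particles hold their size for three weeks in water at 4 °C, whereas uncycled ones grow within days. Transfection in cultured dendritic cells stays about the same.

Gelatin loses its helices by roughly 40 °C, so one possible explanation for the hot-mixing penalty is that melted chains pack less compactly with DNA. Alternatively, excess gelatin may bridge complexes as the mixture cools, in which case temperature might matter less at lower ratios. Cooling before mixing works at 100:1 under either explanation.

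If your system differs or particles remain large, mix triplicates at 23, 37 and 55 °C, then measure size and polydispersity by dynamic light scattering after equal time at 25 °C. Choose the temperature giving the smallest, most uniform particles.

The mixing penalty is established for porcine 228 Bloom gelatin with a 4.7 kb plasmid, and assembly at 30:1 works with plasmids from 2.6 to 7.2 kb. Hot mixing is untested at 30:1, with other gelatins, and in salt or buffer, so cool first there as a precaution that costs only time. How cycling compares with chemical crosslinking is unknown.

By default, dissolve the gelatin hot, cool it to about 37 °C before adding DNA, and save further heating for stabilizing the assembled particles.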